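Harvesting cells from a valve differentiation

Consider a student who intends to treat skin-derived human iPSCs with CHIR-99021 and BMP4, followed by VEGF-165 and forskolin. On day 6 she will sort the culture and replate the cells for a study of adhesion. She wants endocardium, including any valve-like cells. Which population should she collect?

The familiar CD31+ CD144+ gate yields a pool expressing both LEPR and CLDN5, which in fetal heart mark endocardium and vessels respectively. NPR3 is a poor refinement, since fetal valve endothelium lacks detectable NPR3 RNA.

Her first choice should be live CD144+ LEPR+ CLDN5− cells, which survive replating. They remain candidates until qPCR shows higher endocardial transcripts (ADGRG6, ART4, TMEM108) and lower vascular transcripts (PDGFB, A2M, PREX2) than in CLDN5+ cells and the whole pool. She should therefore collect all three populations, and add valve genes to that assay before calling anything valve-like.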